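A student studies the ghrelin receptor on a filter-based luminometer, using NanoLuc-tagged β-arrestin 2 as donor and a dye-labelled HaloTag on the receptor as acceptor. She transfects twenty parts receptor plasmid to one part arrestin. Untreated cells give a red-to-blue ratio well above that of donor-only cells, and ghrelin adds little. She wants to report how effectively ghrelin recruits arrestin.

**1. Can she conclude that ghrelin recruits arrestin poorly?**

Not yet. This receptor is constitutively active, so a large excess may capture most of the tagged arrestin without ligand. Ghrelin would then have little left to recruit, whichever tags report the interaction.

**2. Which experiment should come next?**

She should keep arrestin DNA low and constant while diluting receptor DNA about a thousandfold, reaching ratios far below 1:1. Empty vector keeps total DNA equal. Every level gets vehicle, saturating ghrelin and a ghrelin receptor inverse agonist in separate wells. She then calculates net basal BRET (vehicle minus donor-only ratio) and ΔBRET (ligand minus vehicle ratio), checking that donor luminescence stays steady.

**3. How does she choose a condition?**

A high baseline that inverse agonist lowers and ghrelin barely raises means too much receptor. She should measure efficacy where ghrelin gives the largest reproducible positive ΔBRET, probably near the dilute end. The evidence for this approach comes from tagged P2Y1 in one cell line, so her own series must establish whether it applies.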